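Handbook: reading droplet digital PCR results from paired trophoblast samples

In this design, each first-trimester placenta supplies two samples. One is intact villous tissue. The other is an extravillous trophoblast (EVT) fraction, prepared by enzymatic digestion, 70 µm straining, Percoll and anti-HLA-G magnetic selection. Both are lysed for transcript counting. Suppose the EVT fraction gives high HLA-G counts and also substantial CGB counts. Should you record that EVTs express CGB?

Not yet. This selection can retain CGB-rich fragments of syncytiotrophoblast, and digital PCR counts transcripts from everything that was lysed.

1. Stain unlysed eluate with Hoechst, because a lysate cannot show what it came from. If none remains, use a new preparation and leave the earlier result unassigned.
2. Examine about 600 objects. Look for bodies about 25–80 µm across with 5–15 nuclei, and distinguish them from cell clumps. EVTs are smaller and have one nucleus.
3. If you see no fragments, record a frequency below about 0.5%. Remain cautious about CGB, since even rare fragments carry a great deal of it.
4. If you see some, pipette out small mononucleated cells under a microscope, which is workable for small samples. Confirm high HLA-G and MMP2, since size alone does not establish identity.
5. Compare CGB by qPCR in those cells and in whole eluate, normalizing for input. This shows whether the fragments affect your reading.

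If CGB is much lower in the picked cells, attribute the excess to syncytial material and report the picked-cell value for EVTs.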